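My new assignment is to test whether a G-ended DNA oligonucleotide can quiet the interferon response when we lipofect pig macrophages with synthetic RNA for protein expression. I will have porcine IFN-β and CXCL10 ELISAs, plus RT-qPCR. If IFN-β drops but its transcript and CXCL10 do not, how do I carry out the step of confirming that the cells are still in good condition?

I cannot let CXCL10 answer that. In human THP-1 cells, RNA with a G-ended oligonucleotide can leave it normal while translation and viability fall. For pig cells that is only a possibility, so I will check.

I will read MTT at 20 hours. With protein down and transcript present, I also need a 10-minute, 1 µg/ml puromycin pulse at 6 hours, immunoblotted against total protein. Untreated cells, RNA with a T-ended oligonucleotide, and cycloheximide will be my controls. I will pass the cells only if both measurements hold up.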